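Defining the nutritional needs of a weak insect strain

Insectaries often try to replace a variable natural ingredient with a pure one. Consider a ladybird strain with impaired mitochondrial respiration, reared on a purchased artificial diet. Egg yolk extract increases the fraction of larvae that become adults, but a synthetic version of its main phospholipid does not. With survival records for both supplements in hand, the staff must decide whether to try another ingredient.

The purchased diet deserves attention first. Insect diets are often preserved with nipagin (methylparaben), which can be toxic to mitochondria. A weakened animal might tolerate it alongside yolk extract yet succumb when a mildly harmful synthetic preparation is added. A working extract therefore cannot exclude a false negative. Support for this idea is limited to a single fly mutant, so beetles need their own test.

If the ingredient list includes nipagin, order a matching batch without it. Divide both batches into unsupplemented, extract and phospholipid portions, changing neither dose nor delivery. Feed all six to the weak strain and to a healthy one, which can reveal harm from the phospholipid itself. Allow five or more independent groups of 25 hatchlings per condition, keep the food fresh and log spoilage.

Calculate the phospholipid's survival advantage over the unsupplemented portion of each batch. Subtract the preserved advantage from the unpreserved one, estimating uncertainty from the groups. A clearly positive difference indicates masking. If neither batch shows an advantage, examine purity, dose, absorption and mixtures.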